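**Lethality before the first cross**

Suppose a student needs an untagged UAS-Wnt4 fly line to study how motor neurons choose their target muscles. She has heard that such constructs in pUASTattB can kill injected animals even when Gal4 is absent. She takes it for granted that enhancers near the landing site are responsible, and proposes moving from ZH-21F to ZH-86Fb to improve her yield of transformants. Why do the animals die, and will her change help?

Build the line in pJFRC81-Insulated-GGA at ZH-86Fb, a combination that produces transformants for every untagged fly Wnt. In pUASTattB, Wnt4 shares with Wg, Wnt2, Wnt6 and Wnt10 the capacity to kill larvae or pupae without a driver. Exchanging her two sites does not save them, nor does cooling or dilution to 40 ng/µL, and larger injections are no remedy. The effect is not uniform across laboratories, some of which make functional Wg lines in that vector.

The deaths are better established than their explanation. The leading interpretation is that the minimal hsp70 promoter makes a little Wnt unbidden. Her enhancer idea is compatible with the success of a vector flanked by gypsy insulators, but the two backbones differ in other ways too, so that success does not prove her right.

She should check her own construct by following 200 to 300 injected embryos through to founders, alongside an innocuous insert in the same vector and site. Far greater larval or pupal loss without founders calls for redesign. Her next step is to clone Wnt4 into pJFRC81-Insulated-GGA.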